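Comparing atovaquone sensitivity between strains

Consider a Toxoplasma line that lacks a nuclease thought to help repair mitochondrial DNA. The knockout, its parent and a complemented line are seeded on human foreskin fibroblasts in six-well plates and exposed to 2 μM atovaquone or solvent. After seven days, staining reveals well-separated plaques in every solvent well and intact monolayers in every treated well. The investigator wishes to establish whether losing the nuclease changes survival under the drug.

Most people would first lower the dose or shorten the exposure. Yet a high dose can still separate strains, and a pulse measures recovery after washout, which is a different property. The better response is to incubate longer. A plaque requires growth as well as survival, and a repair mutant may remain alive in atovaquone for a week without visibly clearing the monolayer.

Seed about 500 tachyzoites per well and allow 4–5 hours for invasion. Replace the medium with drug or solvent, and leave it on until fixation. Keep scoring plates undisturbed, and examine spares at high magnification on days 5 and 7. Clusters of healthy vacuoles indicate survivors that need more time.

Fix solvent controls, plated separately, at days 5–7. Fix one treated set at day 5 and the main set, all strains together, at about day 12. After staining, calculate percent survival as 100 × treated plaques / solvent plaques, and report the fixation times. Plentiful early plaques suggest resistance, whereas exclusively late plaques suggest tolerance. Because this timing rests on one mutant lineage, confirm it with the spare plates.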